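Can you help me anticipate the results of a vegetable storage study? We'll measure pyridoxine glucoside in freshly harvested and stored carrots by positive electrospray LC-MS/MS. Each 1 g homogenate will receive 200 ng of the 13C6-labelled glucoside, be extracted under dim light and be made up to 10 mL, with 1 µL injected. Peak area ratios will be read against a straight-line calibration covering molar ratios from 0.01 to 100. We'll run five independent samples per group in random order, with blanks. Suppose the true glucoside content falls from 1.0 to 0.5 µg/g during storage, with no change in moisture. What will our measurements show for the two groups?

A 1 g portion will contain about 1,000 ng of glucoside when fresh and 500 ng after storage. Against 200 ng of labelled standard, these give molar ratios of roughly 5 and 2.5. Each injection will carry about 100 or 50 pg of analyte, assuming good recovery, which is comfortably measurable by LC-MS/MS. The 13C6 standard co-elutes with the analyte, so it corrects for losses after spiking and for ion suppression.

Could a calibration spanning four orders of magnitude curve enough to distort the result? Curvature arises mainly from isotopic overlap or saturation. With a six-dalton separation, the natural analyte contributes almost nothing to the standard's channel. At this standard concentration, even the top calibrator delivers only about 2 ng, and any source saturation largely affects both forms together. Your samples also lie well inside the range and only twofold apart, so with the usual 1/x or 1/x² weighting, any slight bend at the ends would have little effect on either value.

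Your measurements should show about 1.0 µg/g in fresh carrots and 0.5 µg/g in stored carrots, a fall of about 50%. Analytical scatter should be roughly a few percent, and five samples per group should resolve the difference clearly unless the carrots themselves vary unusually widely.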